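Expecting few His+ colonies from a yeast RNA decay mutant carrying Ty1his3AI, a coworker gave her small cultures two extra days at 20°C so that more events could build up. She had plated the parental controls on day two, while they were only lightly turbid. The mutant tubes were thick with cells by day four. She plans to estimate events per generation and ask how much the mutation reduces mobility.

The His+ fraction in this assay can decline even though insertions are heritable. It drops with doublings during regrowth, and early stationary cultures may show only about a sixth of the mid-exponential apparent rate. Her extra days could therefore imitate a mobility defect. She should obtain more events by using larger volumes. Both strains should go from 5,000 cells/mL to the same clearly exponential density, around 10⁷, and then onto selective and rich agar without outgrowth. Because the decline may differ between backgrounds, she should also check a second harvest density.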